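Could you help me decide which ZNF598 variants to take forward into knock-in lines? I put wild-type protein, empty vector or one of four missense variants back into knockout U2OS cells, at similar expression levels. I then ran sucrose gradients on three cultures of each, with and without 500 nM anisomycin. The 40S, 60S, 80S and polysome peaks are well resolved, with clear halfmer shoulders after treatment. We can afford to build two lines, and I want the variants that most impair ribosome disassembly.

The usual ranking counts halfmers as splitting products, but anisomycin produces them without ZNF598, so dead variants would look partly active. Report them separately and score the shift from polysomes into both 60S and 80S. Express these three regions as fractions of total ribosomal absorbance, and take Δ as treated minus untreated. Percentage loss of function is 100 × (Δwild-type − Δvariant)/(Δwild-type − Δempty). Average the regions where your controls separate clearly, and pick the two highest-scoring variants. The score is still provisional, so check that the regions agree across replicates.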